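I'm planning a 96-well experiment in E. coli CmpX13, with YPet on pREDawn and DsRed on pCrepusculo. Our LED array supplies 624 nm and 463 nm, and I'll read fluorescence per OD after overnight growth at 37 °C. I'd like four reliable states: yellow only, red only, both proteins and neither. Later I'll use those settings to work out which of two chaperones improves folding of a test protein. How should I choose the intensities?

Most people would titrate red against YPet, titrate blue against DsRed, and combine the best settings. That fails with this pair in your strain: DsRed per OD is lower without red light than with it, although no connection was designed. Your two DsRed-on states would differ, and you could later credit the wrong chaperone.

1. Replace pREDawn with inverter-free pREDusk. Expect around sevenfold less peak YPet.
2. Reassign the states, since red now turns YPet off. Darkness gives both proteins, blue gives YPet, red gives DsRed, and both colors give neither.
3. Pulse the LEDs together, 20 seconds on and 180 seconds off. Keep blue moderate, because very strong blue may trigger either red circuit.
4. Cross a red series with a blue series, each from zero to your working maximum. Read both reporters in every well and confirm that each ignores the other's color.
5. If red activation or higher output is essential, test pREDawn on that grid in triplicate. About 8 µW/cm² of time-averaged red activates it fully. Keep it only if it passes, which your current pair is unlikely to do.
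6. To pursue a failed grid, repeat it separately with empty pREDawn-MCS and empty pREDusk-MCS. If both remove the shift, reduce pREDawn's output and retest. A shift with empty pREDawn alone implicates the inverter, without singling out cI, and calls for pREDusk. A shift with both points toward the light or the shared sensor.

Is the swap sure to work? For the reporters at moderate blue, yes, you can rely on it: pREDusk and pCrepusculo each follow their own color. That doesn't depend on settling whether cI repression or expression load causes the original shift, and both remain hypotheses. It is no guarantee for new cargo, so repeat the grid when the chaperones go in. Build the pREDusk strain now and take your four settings from its grid.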